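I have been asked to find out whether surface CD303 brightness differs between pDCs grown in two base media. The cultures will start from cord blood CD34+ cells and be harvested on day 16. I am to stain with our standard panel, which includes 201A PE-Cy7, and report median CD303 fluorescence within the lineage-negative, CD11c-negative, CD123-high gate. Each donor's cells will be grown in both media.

Can I take CD303 at face value here? In these cultures it misleads when a gate takes in CD123-intermediate cells, because most of their staining is nonspecific without thorough blocking. That would matter if I were counting everything CD123+ CD303+.

My medians come only from CD123-high cells, though. Their CD303 is real and survives blocking, so a comparison of blockers isn't needed for this question. I'll use the standard stain, hold the gate and instrument settings constant, and compare the two media within each donor.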